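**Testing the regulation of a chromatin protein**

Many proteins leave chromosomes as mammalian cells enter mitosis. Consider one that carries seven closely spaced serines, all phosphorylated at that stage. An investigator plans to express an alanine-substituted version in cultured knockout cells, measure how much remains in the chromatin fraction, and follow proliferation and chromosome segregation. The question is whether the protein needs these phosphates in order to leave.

The amount of a mutant protein left on chromatin reflects both the phosphates it has lost and the side chains it has gained. Numerous substitutions might weaken binding enough that phosphate is no longer needed, or might reshape the region so that phosphorylation elsewhere suffices. Whatever the cause, a fully substituted cluster can behave normally while a partly substituted one is clearly defective. This is established for the yeast ribosome assembly factor Ltv1, and for an untested mammalian protein it means that a normal seven-alanine mutant should be considered inconclusive.

The most important decision is therefore made at the cloning stage. Build several partial mutants at the same time as the full one. For seven serines, a reasonable set replaces the first three, the middle three and the last three. One subset is insufficient, because different combinations need not have the same effect.

Next, express each construct in the knockout cells, with wild type and empty vector as references. Collect mitotic cells, separate chromatin from soluble material, and immunoblot both fractions. Calculate retention as the bound signal divided by the sum of bound and soluble signals, using equal cell equivalents. Score proliferation and segregation in the same lines.

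Then make the glutamate counterpart of the most defective subset. Recovery supports a role for negative charge, although glutamate is an imperfect substitute for phosphoserine. Where the kinase is known, test for bypass by removing its activity. Continued release of the full mutant while wild type stays bound supports bypass, and retention of both argues against it.

Finally, draw the conclusion from all the lines. Report excess retention of a partial mutant as evidence that the cluster influences release, even when the seven-alanine protein leaves on schedule.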